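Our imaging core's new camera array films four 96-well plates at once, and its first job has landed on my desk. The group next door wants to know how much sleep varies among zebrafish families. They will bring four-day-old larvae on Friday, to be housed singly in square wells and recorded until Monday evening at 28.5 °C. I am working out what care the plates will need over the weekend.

Larvae this young tolerate sealed wells without evident harm, despite my worry about oxygen. Open wells would concentrate salts between top-ups, and each visit would bring sudden dilution. Those swings might explain why refilled fish reportedly behave less robustly, though that is untested.

So I'll fill to the brim, dry the rims, press on optical qPCR film, and leave it until Monday. Bubbles can mislead tracking, so I'll request spare fish and omit affected wells. If daytime swimming dwindles, I'll check health, temperature, and seals, then compare sealed and refilled siblings.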